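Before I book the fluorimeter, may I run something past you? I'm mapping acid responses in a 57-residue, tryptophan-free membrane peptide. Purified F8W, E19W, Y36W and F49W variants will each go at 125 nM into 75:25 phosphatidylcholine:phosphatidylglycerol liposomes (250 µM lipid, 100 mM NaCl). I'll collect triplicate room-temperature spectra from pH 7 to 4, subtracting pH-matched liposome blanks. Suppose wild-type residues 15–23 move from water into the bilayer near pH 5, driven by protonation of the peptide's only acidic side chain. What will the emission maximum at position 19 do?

Let's write the wild type beside the variant that reports on position 19. Tryptophan emits near 350 nm in water and roughly 325 to 340 nm in a bilayer, so we would expect a blue shift near pH 5 if both peptides responded alike. But E19W replaces a glutamate, and we have only one acidic side chain. Glu19 is therefore the trigger, and this variant has lost it.

How much does that matter? In the wild type, the charge keeps residues 15–23 out of the anionic membrane until protonation neutralizes it. In E19W, we have removed that barrier at every pH and added a residue that strongly favours the membrane interface. Together these changes are worth roughly a few kilocalories per mole, at least as much as protonation supplies. The other three variants keep Glu19, so any disturbance there should be milder.

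We might also worry about liposome scattering at only 125 nM peptide. Our pH-matched blanks should remove most of it, since one peptide per 2,000 lipids is unlikely to change the vesicles much.

So we should expect the E19W maximum to stay essentially flat from pH 7 to 4, most likely already blue-shifted at roughly 330 to 340 nm. The exact wavelength depends on depth, but the wild-type transition near pH 5 will be missing. To see that movement, we should keep Glu19 and put tryptophan at a nearby hydrophobic position within 15–23, ideally making that variant before booking the instrument.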